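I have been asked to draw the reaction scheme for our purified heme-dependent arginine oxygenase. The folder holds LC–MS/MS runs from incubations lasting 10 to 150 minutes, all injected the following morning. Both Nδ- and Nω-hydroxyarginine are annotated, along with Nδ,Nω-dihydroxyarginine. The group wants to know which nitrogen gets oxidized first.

A quick scheme with two branches from arginine could make an ordered enzyme look unselective. Dihydroxyarginine can lose a hydroxyl unaided, and losing the one installed first leaves an isomer the enzyme may never have made. These vials had all night to do that. Our no-enzyme control is no reassurance, because it never held the dihydroxy compound.

I need to watch the samples themselves change. I will repeat the incubation, quench, remove protein, add an internal standard and inject each time point after the same short delay. Then I will leave those supernatants at room temperature and reinject them that evening, the next day and a week later. Since the isomers can coelute, I will follow fragments verified with standards.

Whatever climbs while dihydroxyarginine falls has a nonenzymatic source. If Nω climbs, and Nδ leads in the fresh time course, I will provisionally put Nδ first and draw a dashed breakdown arrow from dihydroxyarginine to Nω. That would not exclude some direct Nω hydroxylation, so I will also feed the enzyme each isomer and check whether Nω lags behind the dihydroxy product.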